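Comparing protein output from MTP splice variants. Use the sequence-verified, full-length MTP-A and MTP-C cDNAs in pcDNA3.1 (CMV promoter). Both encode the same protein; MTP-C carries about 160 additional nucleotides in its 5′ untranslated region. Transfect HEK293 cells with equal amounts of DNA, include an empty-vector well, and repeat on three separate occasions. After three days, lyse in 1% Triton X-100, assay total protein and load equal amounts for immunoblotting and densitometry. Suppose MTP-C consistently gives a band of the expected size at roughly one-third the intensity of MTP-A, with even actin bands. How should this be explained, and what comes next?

Let's draw the two constructs side by side. They share a promoter, vector and coding sequence, so the finished proteins should have the same stability, Triton solubility and antibody recognition. That leaves the extra 160 nucleotides of leader, acting on either the amount of message or how well it is translated.

Could we simply be delivering less MTP-C plasmid? We would need a consistent threefold deficit between plasmids differing in size by only about 2%. Even actin doesn't control for delivery, and a poor DNA preparation could carry through all three repeats, but with preparations of comparable quality that is unlikely. Could the insert reduce transcription or message stability? It could contribute, and a blot can't separate that from translation, although the shared CMV promoter and polyadenylation signal give us little reason to expect a threefold difference in RNA production.

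Now let's follow a scanning ribosome. An upstream AUG in the added sequence can divert it into a short reading frame, and a stable hairpin can impede it. Ribosomes that scan past or reinitiate still make normal MTP. Either mechanism can readily give us a correctly sized band at one-third the intensity.

Our likeliest explanation is therefore that the MTP-C leader reduces translation, probably through upstream open reading frames. Next we inspect the insert for AUGs, their Kozak contexts and predicted structure, and measure MTP mRNA by RT-qPCR on DNase-treated RNA, with no-RT controls for plasmid carryover. We expect broadly similar message levels, and hence less protein per message for MTP-C. We then put each leader ahead of luciferase, normalize to a cotransfected reporter, and mutate any upstream AUGs singly and together. Restored output without a matching rise in RNA would establish the mechanism. If there are no AUGs or no rescue, we map the inhibitory region by deletion.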